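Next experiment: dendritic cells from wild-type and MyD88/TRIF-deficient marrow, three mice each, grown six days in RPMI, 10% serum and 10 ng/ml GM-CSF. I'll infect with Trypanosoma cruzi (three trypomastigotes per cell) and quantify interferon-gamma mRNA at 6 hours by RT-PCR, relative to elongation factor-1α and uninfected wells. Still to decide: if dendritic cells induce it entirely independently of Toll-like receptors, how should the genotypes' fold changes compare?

The fold changes should be about the same. Both genotypes should induce interferon-gamma mRNA over their own uninfected wells, with a knockout-to-wild-type ratio near one, within the scatter between mice.

Every Toll-like receptor signals through MyD88, TRIF or both, so removing the two adaptors silences the whole family. If induction owes nothing to these receptors, the pathway responsible remains intact in the knockout. A partial contribution would give a smaller fold change in the knockout, and complete dependence would leave it near its uninfected level. MyD88 also serves the IL-1 and IL-18 receptors, so the prediction assumes those are not driving the response instead.

Could natural killer cells be supplying the message? They make a lot per cell, so a small population could count, but they would have to survive the culture and then be activated within six hours. They are a small minority of marrow to begin with and depend on IL-15 or IL-2, neither of which I am adding. Six days in GM-CSF greatly expands the myeloid cells while leaving natural killer cells poorly supported. Any survivors would also respond mainly to IL-12 and IL-18, and both the production of the first and the response to the second rely heavily on MyD88. Their contribution would therefore favour the wild type, making it an unlikely source of equal induction in the two genotypes. It does not change the prediction.

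For each mouse, I'll normalise to elongation factor-1α, calculate infected over uninfected, and compare the three log fold changes per genotype. Resting transcript will be low, so I'll show the normalised infected values alongside the ratios. The result expected under Toll-like receptor independence is clear induction of similar size in both genotypes.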